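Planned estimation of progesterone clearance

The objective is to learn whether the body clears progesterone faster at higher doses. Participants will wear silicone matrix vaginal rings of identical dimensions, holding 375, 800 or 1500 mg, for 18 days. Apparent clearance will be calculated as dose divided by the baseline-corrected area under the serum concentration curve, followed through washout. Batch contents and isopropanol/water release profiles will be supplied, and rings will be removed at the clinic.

Dose will be defined as the amount lost from the ring during wear. For progesterone rings of this kind, that amount is almost constant from 375 to 1500 mg, whereas solvent release rises about threefold. Using labelled content or solvent release would inflate the higher doses and make unchanged clearance appear to climb several-fold.

1. Staff will retain every ring and record insertion and removal times.
2. The laboratory will extract residual progesterone. Each participant's dose will equal batch content minus her ring's residue.
3. Mean release at 1500 mg will be divided by that at 375 mg, using rings worn equally long and far from exhaustion, and compared with the corresponding solvent ratio.
4. Where a time course is required, each strength's solvent profile will be fitted as a burst plus two exponential pools. Both rates will be divided by one factor, chosen separately for each strength to reproduce mean worn release.

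Clearance will be computed from the measured doses. If those doses overlap, we will report clearance at that delivered dose and make no claim about dose dependence.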